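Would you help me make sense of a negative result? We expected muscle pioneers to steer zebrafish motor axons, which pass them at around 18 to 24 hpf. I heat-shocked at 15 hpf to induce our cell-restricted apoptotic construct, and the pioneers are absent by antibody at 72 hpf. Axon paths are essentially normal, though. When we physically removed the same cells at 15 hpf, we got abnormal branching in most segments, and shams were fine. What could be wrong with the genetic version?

The pioneers were probably still there when the axons passed. Heat shock at 15 hpf leaves only three hours for expression, death and clearance before the first growth cones arrive, and dying cells may still provide cues. Absence at 72 hpf says little about that window.

Fix embryos at 18, 21 and 24 hpf and stain for pioneers, active caspase-3 and axons (znp-1). Include an independent membrane label if you can, since Engrailed staining could fade before the cells disappear. Score segment by segment, because anterior axons grow out first.

If pioneers persist, try heat shocking at 10 to 12 hpf, provided your cell-restricted element is active by then, or use a faster effector. Include heat-shocked nontransgenic siblings, as heat alone can disturb somites. If only some die in time, strengthen induction or raise transgene dosage, since one survivor may suffice.

If they are cleared before axons arrive, check that you scored both experiments at the same age, because early errors can be corrected by 72 hpf. Normal paths at 24 to 30 hpf would suggest that surgery also removes neighboring cells or matrix that your shams leave intact. Removing a similar number of nearby muscle cells would test that.

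Laser ablation at 15 hpf is the best fallback, giving you prompt killing with less mechanical disruption.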